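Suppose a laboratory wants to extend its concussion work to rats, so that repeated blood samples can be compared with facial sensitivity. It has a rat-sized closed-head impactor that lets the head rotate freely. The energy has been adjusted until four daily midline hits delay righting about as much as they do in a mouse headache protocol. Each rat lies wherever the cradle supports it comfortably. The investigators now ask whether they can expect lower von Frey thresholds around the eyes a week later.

They first need to know where the piston lands. In male mice, repeated hits over bregma can produce clear periorbital allodynia, whereas identical hits about 5 mm forward can leave thresholds near sham. Righting is similarly delayed either way, because it reflects loss of consciousness, which can occur without measurable trigeminal sensitization. Tuning a device to a righting time therefore does not establish a headache model.

Position the head by external landmarks so that contact is centered over bregma, and verify this by inking the piston. Then pilot three groups: sham, bregma and the original cradle position, if it differs. Give both injured groups equal energy. Fit threshold = sham mean + site effect, estimate the difference between sites with a confidence interval, and size the main experiment for the chosen site. Support the thresholds with grimace scoring around day five and trigeminal ganglion Egr1 around day seven.

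The evidence on placement is thin and comes from mice. Neither the distance nor the timing can be assumed for rats, which is why the pilot is needed.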